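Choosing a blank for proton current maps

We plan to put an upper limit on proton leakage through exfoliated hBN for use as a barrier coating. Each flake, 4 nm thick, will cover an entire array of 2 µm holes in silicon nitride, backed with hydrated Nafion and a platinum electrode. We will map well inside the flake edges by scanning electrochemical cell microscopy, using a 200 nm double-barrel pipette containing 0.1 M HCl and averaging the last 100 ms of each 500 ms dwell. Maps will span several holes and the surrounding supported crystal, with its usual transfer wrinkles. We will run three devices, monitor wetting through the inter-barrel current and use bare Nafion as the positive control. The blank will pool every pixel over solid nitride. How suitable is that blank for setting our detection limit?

Over solid nitride, your droplet lands on the same hBN surface, with the same pipette and electronics, as it does over a hole. What is missing is the Nafion path to the platinum. That is close to an ideal blank, provided the support neither adds a current of its own nor lets real proton current in.

The nitride is a dielectric, so supported and suspended regions will charge somewhat differently. However, a 200 nm contact across 4 nm of hBN has a capacitance below a femtofarad. Even through a gigaohm, that charges in under a microsecond. The larger stray capacitance of the pipette and leads is common to both regions, and discarding the first 400 ms should leave little of either transient.

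The crystal could also matter as a sideways conductor. With graphene, you would have to consider whether the sheet connects supported pixels electrically to the holes, but hBN is an insulator. Acid reaching Nafion around the flake is similarly unlikely, because the whole array is covered and you are staying well inside the edges.

Wrinkles could hold water or a little Nafion underneath, making a path to a nearby hole. Yet protons from the pipette would still have to cross about a dozen layers to reach it. Strain might noticeably ease passage through a monolayer, but I would not expect ordinary wrinkles to open a route through a crystal this thick. They may alter the meniscus, but that variation belongs in a representative blank, so I see no reason to remove those pixels.

Finally, a failed landing could pass for a perfect barrier and make the background look deceptively quiet. Your inter-barrel current establishes contact independently of leakage, while bare Nafion shows that the collecting side can carry protons. Having supported and suspended pixels within the same maps also means that they sample much the same drift, and three devices will show how reproducible the noise floor is.

I am fairly confident that the pooled blank is suitable for setting your detection limit under these conditions. Go ahead as planned.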